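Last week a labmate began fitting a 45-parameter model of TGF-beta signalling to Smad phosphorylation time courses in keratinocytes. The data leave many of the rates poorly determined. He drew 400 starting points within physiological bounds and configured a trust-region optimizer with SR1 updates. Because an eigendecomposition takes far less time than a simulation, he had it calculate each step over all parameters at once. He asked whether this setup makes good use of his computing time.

His timing argument overlooks the quality of the curvature estimate. An exact subproblem solution is the best step for an approximate model, and it probably inherits more of that model's errors. SR1 in particular can report negative curvature that leads nowhere useful. Even with free linear algebra, he should expect fewer successful starts per gradient evaluation than he would get in the gradient–Newton plane.

I recommend making that plane his default. After scaling for bounds, he should span it with the gradient and the pseudoinverse Newton direction, replacing the latter with the most negative eigenvalue's eigenvector whenever the matrix is indefinite. He then minimizes the quadratic model within that plane and the trust radius. Gauss-Newton is also worth trying, since SR1 alone can converge quickly yet miss the best fit.

The proposed cause rests on correlations, and labs disagree about the solvers. He should give both the same small batch of starts and tally runs within two negative log-likelihood units of the best overall. That tally, read alongside the tally per gradient evaluation, should settle his choice.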